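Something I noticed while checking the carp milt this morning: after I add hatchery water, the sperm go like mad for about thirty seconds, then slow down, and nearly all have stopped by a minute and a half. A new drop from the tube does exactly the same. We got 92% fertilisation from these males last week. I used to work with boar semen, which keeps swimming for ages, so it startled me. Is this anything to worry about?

No, that is just what healthy carp sperm do. They sit immotile in the seminal fluid, switch on when fresh water lowers the osmolality around them, and swim hard for about half a minute before fading out over the next minute or so. They use up their stored energy quickly and are damaged by the water itself, but they only have to reach an egg released right beside them. Boar sperm have to last for hours in the sow. A fresh drop giving the same burst shows that the milt in the tube is still good, and your 92% fertilisation agrees.

The habit to change from boar work is timing. Score motility at a fixed point, about ten seconds after activation, because a late look makes good milt seem poor. It helps to focus on a drop of water first and then stir in a trace of milt on a pipette tip. Around 80% or more swimming vigorously is a good sample.

Keep the milt in a shallow layer at about 4°C, rather than at the 17°C used for boar semen, and keep water and urine out, since either sets off that burst early. At fertilisation, mix the milt through the dry eggs before adding water or fertilisation solution, and otherwise carry on as you are.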